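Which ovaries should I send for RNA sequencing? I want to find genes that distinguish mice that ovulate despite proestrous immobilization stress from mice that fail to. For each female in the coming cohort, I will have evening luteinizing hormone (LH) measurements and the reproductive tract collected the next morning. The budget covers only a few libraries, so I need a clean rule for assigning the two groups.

The customary rule treats flat LH plus empty ampullae as failure, but it also captures apparent early ovulators whose oocytes have traveled onward. Their postovulatory ovaries would contaminate your failure group and blur the expression differences.

Preserve the ovaries promptly, then tease apart each oviduct down to the uterus, documenting oocyte counts and locations before assigning libraries. Keep females with oocytes below the ampulla separate, because their ovaries may be further past ovulation. Reserve the negative group for mice with both ducts fully searched and empty, remembering that these might have ovulated later.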